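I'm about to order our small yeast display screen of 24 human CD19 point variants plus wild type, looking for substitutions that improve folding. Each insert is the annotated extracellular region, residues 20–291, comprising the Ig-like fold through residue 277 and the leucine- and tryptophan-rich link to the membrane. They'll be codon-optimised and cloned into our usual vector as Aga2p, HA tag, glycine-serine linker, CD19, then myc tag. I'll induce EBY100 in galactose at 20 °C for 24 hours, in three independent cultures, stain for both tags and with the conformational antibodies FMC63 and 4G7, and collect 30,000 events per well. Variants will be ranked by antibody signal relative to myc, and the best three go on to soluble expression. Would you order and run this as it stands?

The ranking needs to reflect folding of the CD19 domain, so I'm asking what else could move it. Induction at 20 °C suits a difficult disulphide-bonded protein, and three cultures with 30,000 events each are plenty. Yeast glycans differ from human ones, but the variants largely share that background, and soluble expression will test whether gains transfer. Aga2p and the flexible linker are routine, while HA and myc together can reveal truncation. FMC63 and 4G7 recognise overlapping regions, so they aren't independent proof of folding, but they are reasonable probes for a screen with that follow-up. Wild type may stain weakly, which leaves room for improvement.

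Then there are residues 278 to 291. They are included because the annotation calls them extracellular, but they lie outside the fold and normally sit against a membrane. Leucine and tryptophan favour membrane interfaces and other hydrophobic surfaces. Here that stretch would be exposed between the domain and myc, where it could promote aggregation, engage ER quality control or stick to the cell surface. It might also make the adjacent myc tag less accessible, and myc is my denominator.

Would that cancel because every construct carries it? A constant effect on myc would. But a sticky tail could depress display across the whole panel, or interact differently with variants that expose different amounts of hydrophobic surface. I might then select substitutions that compensate for the tail rather than improve the fold, and carry the same liability into soluble expression.

I don't know that the tail will cause trouble. Still, I see little benefit in keeping it, since the stated fold ends at 277 and both antibodies bind within that fold. Removing it costs nothing now, whereas doing so later means rebuilding 25 constructs.

I'm fairly confident that the better order is wild type and all variants as residues 20 to 277, with a short glycine-serine spacer before myc. I would include one wild-type 20 to 291 construct to check that trimming preserves antibody binding, and otherwise run the screen as planned.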